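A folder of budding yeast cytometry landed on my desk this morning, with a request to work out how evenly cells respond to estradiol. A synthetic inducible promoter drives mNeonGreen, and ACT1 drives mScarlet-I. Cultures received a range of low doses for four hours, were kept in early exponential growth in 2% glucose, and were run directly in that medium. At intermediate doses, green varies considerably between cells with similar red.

Can I trust green over red here? It misleads when glucose is removed or exhausted, because some cells acidify and lose mNeonGreen fluorescence while keeping mScarlet-I. These cells were growing with ample glucose right up to measurement, so their pH should be uniform and near neutral. The ordinary ratio is appropriate.

I'll gate single cells, subtract background, and divide green by red for each cell to account for general expression. Then I'll report the median and spread at each dose, reading the broader distributions as variation in the response to estradiol.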